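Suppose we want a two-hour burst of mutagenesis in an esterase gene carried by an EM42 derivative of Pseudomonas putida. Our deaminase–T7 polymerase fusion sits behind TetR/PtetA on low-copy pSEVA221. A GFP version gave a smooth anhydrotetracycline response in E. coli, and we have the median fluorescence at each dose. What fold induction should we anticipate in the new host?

Fluorescence is background B plus expression. Induced cells read I = B + E. Uninduced cells read U = B + fE, where f is the fraction escaping repression. Therefore (I − B)/(U − B) = 1/f.

Borrowing the E. coli curve assumes f stays small. Here, expect f near one despite low copy number, giving about 1-fold induction and no timed burst.

This expectation lacks independent confirmation, and other Tet cassettes, even namesakes, do switch in P. putida. Measure I and U as cytometry medians with your exact cassette and backbone, taking B from empty-vector cells.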